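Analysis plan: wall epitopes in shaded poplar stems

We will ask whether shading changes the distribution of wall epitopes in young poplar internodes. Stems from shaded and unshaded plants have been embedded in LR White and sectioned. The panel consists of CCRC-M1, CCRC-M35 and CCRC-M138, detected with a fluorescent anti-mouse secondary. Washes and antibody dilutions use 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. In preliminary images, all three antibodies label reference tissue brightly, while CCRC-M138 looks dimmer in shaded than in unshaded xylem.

All three primaries belong to the mouse CCRC series, for which 500 mM NaCl is a customary working condition. That concentration becomes a concern when a panel includes rat LM or JIM antibodies, which can bind inconsistently in it and are better given 100 mM NaCl for washes and secondary dilution. Our panel includes none, so we will retain the single buffer and analyze the labeling in the ordinary way.

1. We will take sections of equal thickness from the same internode of each plant and code the slides to conceal the treatment.
2. Every staining run will contain both treatments, known positive tissue and a no-primary control. Antibody lots, dilutions, incubation times and washes will be held constant.
3. A run will be accepted if the positive tissue labels clearly and the no-primary control shows only the expected autofluorescence. Failed runs will be repeated after the reagents have been checked.
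4. For each antibody, we will choose one exposure that avoids saturation in the brightest specimen and use it throughout.
5. We will measure mean wall fluorescence separately in xylem, phloem and cortex, subtracting the value for the same tissue in the no-primary control. This matters particularly in xylem, where lignin fluoresces.
6. Sections will be averaged to give one value per plant, tissue and antibody. Treatment differences will be reported with confidence intervals, using the plant as the replicate, and the methods will state the buffer composition.

If the lower CCRC-M138 signal persists in accepted runs, we will conclude that shaded xylem presents less of this xylan epitope in accessible form. We will not equate that with less xylan, because masking or altered substitution can also reduce labeling. Any claim about the amount of polymer will require chemical analysis of the walls.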